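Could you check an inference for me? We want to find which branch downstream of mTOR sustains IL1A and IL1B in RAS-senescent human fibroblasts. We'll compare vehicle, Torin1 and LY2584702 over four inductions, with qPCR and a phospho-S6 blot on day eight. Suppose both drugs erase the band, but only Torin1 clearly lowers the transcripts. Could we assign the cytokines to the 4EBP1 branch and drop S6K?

Your argument by elimination treats the loss of one phosphorylation as the loss of everything an enzyme contributes. A substrate can show that a drug is working without reporting on the enzyme's other outputs, so inhibition may look complete and still do much less than removing the protein.

Here the substrate is S6 and the other output is cytokine expression. Reading one from the other would understate S6K's role, and you would abandon a branch that matters.

In these cells the two are known to come apart. Knocking down either S6K1 or S6K2 lowers cytokines while hardly touching phospho-S6, whereas LY2584702 suppresses phospho-S6 and lowers IL1A and IL1B only slightly. Nobody knows why. The drug spares 4EBP1 phosphorylation, which may explain why Torin1 does more, but your comparison wouldn't establish that.

So you could conclude only that this compound does less than Torin1, provided a direct comparison supports it. To ask about S6K itself, add combined S6K1/2 knockdown. Plan on a small drug effect, say 20% as a working assumption, which is just 0.32 cycles and easily missed with four inductions. Split each induction between treatments, and report the drug's effect with a confidence interval. If knockdown and Torin1 both work, accept the weak drug response and keep S6K in your model.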